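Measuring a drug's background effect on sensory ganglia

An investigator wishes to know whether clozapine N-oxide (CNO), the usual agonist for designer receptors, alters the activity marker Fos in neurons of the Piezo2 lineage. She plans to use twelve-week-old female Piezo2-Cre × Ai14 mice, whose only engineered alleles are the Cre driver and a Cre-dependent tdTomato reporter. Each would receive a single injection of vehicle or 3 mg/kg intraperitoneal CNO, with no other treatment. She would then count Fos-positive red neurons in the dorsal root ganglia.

The combination of female mice, Piezo2-Cre and CNO deserves a moment's thought. In young adult Piezo2-Cre × RC::L-hM3Dq mice, 1–3 mg/kg intraperitoneal CNO kills females, although males tolerate it. That toxicity comes from the drug acting on the engineered receptor hM3Dq in the Piezo2 lineage. Cre-negative females, which do not switch the receptor on, take ordinary doses.

The animals here carry Ai14, which supplies only a fluorescent protein. They have no hM3Dq in any tissue, so the cause of the toxicity is absent, whichever cells are responsible for it. The experiment proceeds at the ordinary dose, under the usual animal protocol.

1. Accustom the mice to handling for several days, since stress can itself induce Fos.
2. Assign them at random to drug or vehicle, spreading littermates across both groups.
3. Prepare CNO at 0.3 mg/mL, and prepare a vehicle with the same solvent composition.
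4. Weigh each mouse and inject 10 mL/kg intraperitoneally. A 20 g female receives 0.2 mL, containing 0.06 mg of CNO.
5. Return her to the home cage for about 90 minutes, allowing time for Fos protein to accumulate.
6. Perfuse with fixative under terminal anesthesia, and collect ganglia from the same spinal levels in every animal.
7. Section and stain both groups together, detecting Fos in a channel well separated from tdTomato.
8. With the slides coded, divide the number of Fos-positive red neurons by the total number of red neurons for each mouse.
9. Compare these fractions between groups, treating the mouse as the experimental unit, and report the difference with its confidence interval.

The red label marks cells with a history of Piezo2 expression, so the result should be described as applying to that lineage. The investigator should give the planned 3 mg/kg and carry on.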